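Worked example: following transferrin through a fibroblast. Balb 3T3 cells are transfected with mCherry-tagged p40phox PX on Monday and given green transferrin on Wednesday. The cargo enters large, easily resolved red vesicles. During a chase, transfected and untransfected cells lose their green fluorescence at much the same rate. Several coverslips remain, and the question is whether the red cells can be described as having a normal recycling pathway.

A release rate tells us how fast cargo leaves, but does not identify its route. The PX domain occupies PI3P that early endosomes need to supply the pericentriolar compartment. As with Vps34 inhibition, Rab11a can scatter outwards while transferrin collects in enlarged Rab5 endosomes and apparently returns directly from them.

The deciding evidence is therefore spatial. Load the spare coverslips for 45 minutes and stain Rab11a with γ-tubulin or Rab5. Acquire whole-cell stacks, because about one normal cell in five hides its cluster under the nucleus.

After subtracting background, find the share of Rab11a in three regions: a 90-degree wedge facing the centrosome and reaching half a nuclear diameter, the space beneath the nucleus, and everything else. Expect roughly half in the wedge in unperturbed cells. Also measure three-dimensional Manders overlap of transferrin with each Rab.

Graph these values against mCherry brightness, alongside untransfected, mCherry-only and PX R57Q controls. Faint cells must pass the same test, since they too can lose central transferrin. Call the compartment intact only where the measurements agree with the controls.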